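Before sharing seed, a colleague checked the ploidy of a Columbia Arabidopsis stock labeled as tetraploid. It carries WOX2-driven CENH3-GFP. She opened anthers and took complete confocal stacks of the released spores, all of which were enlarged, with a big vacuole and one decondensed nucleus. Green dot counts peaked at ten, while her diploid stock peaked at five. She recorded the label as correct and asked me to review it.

The big vacuole and single decondensed nucleus identify these enlarged spores as late uninucleate. Had she imaged tetrads or young microspores, an autofluorescent green dot could have posed as a centromere before the reporter was visible. That dot disappears at the mid-uninucleate stage, which her cells had passed. Her counts need no subtraction, and a peak at ten supports tetraploidy. Labs have had varying success with such counts, so anyone repeating this should check a known diploid, as she did. She can send the seed.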